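PCR sizing is meant to reveal which lengths of a DNA repeat a tissue contains. For very long CAG repeats, separate reactions give different peaks, possibly because only a few long templates amplify. Measuring one product repeatedly reproduces the same accidental bumps, which can pass for distinct populations.

In general, repetition that begins after a chance event says nothing about how differently that event could have gone.

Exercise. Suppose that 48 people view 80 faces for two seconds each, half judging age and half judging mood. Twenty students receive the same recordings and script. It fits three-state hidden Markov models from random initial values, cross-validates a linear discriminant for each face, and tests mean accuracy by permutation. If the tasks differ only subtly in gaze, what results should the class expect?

Solution. Each student's fitting run is a separate reaction, and the label shuffles are further measurements of its product. Identical recordings therefore need not give identical conclusions. The size of the disagreement has to be learned from scanpath models themselves: expect mean accuracies to span several percentage points, even over 80 faces. Some students may declare a clear task effect and others find none, each with too much confidence.

The seed can determine whether classification is significant, and no single permutation test reveals this. Each student should commit to at least ten seeds, then repeat the fitting, cross-validation and about 2,000 participant-level shuffles under every one. Shuffled labels should score near 50%, with much higher values prompting a search for leakage. A complete answer tabulates accuracy, chance level and p-value for all seeds, and labels the effect fragile if significance varies.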